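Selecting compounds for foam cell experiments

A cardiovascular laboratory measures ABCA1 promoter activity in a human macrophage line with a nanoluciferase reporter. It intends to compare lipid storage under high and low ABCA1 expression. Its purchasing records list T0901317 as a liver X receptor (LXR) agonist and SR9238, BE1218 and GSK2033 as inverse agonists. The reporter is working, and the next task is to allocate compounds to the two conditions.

Allocation should follow a pilot in the macrophages themselves. Related ligands can favour different receptor-coregulator complexes, so a common label and scaffold may conceal opposite activities. BE1218 partially induces an ABCA1 reporter in astrocytoma cells, where GSK2033 and SR9238 suppress it. That evidence is narrow and may not transfer to macrophages.

Titrate each ligand in the intended medium, alongside vehicle and a T0901317 curve. Begin at or below 1 µM, since SR9238 can activate nanoluciferase reporters spuriously above this. Express each reading as:

Response = 100 × (compound − vehicle)/(T0901317 maximum − vehicle)

A plateau near 100 identifies a full agonist, a lower positive plateau a partial agonist, and a negative value a suppressor. Allocate by the response at the concentration you will actually use, leaving differences within replicate error unranked. Only measured suppressors belong in the low condition.

For corroboration, measure recruitment of the coactivator SRC1 to each isoform by TR-FRET, giving more weight to LXRβ. Full recruitment can accompany partial induction, so take efficacy from the cells. Finally, confirm endogenous ABCA1 transcripts and viability.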